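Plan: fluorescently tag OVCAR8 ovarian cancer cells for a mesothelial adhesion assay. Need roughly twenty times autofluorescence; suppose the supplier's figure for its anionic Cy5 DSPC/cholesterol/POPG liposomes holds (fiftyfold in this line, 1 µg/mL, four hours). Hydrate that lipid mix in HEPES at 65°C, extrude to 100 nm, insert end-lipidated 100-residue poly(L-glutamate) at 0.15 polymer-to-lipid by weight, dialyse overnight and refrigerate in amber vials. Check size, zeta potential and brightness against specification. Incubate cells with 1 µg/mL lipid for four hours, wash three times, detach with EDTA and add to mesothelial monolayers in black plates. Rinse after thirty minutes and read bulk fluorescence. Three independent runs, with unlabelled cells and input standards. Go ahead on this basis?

Taking the fiftyfold figure as sound, you can lose about 60% of the signal before missing your target. Hydration at 65°C is above the DSPC transition, so the preparation should work provided the extruder is also warm. EDTA spares the adhesion proteins that trypsin would cut, and substantial transfer of a lipid-anchored dye to the mesothelium is unlikely in thirty minutes. Your input standards will convert fluorescence into cell numbers.

However, as you describe it, the supplier's figure belongs to plain anionic liposomes, whose lipid surface can contact cells and adsorb proteins. Yours will carry end-anchored polyglutamate. At roughly 15 kDa per chain, your ratio gives about 0.7 mol% polymer, or one chain every 6 nm or so if most inserts into the outer leaflet. Charged chains of 100 residues at that spacing should extend outwards as a hydrated layer, which could suppress cell binding much as a PEG coating does.

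Polyglutamate can promote binding to ovarian cancer cells when adsorbed onto a cationic underlayer, but that presents a dense, multivalent surface. Mobile chains tethered at one end cannot be assumed to behave the same way. Your quality checks would not settle this, because the particles could be correctly sized, negative and bright while barely labelling cells. The input standards would reveal weak labelling only once you had committed the monolayers.

I would make one change and leave out the polyglutamate, using the plain formulation to which the supplier's figure applies. Nothing in this assay requires the coating, and the remaining steps can stay as planned. I am moderately confident that the polymer would reduce labelling. Whether it would take you below twentyfold is less certain, but there is no evident benefit to justify that risk.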